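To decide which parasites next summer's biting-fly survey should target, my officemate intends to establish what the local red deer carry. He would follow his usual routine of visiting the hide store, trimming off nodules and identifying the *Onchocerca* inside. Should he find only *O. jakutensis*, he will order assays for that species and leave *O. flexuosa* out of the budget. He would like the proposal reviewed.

This routine could drop a parasite that the herd really carries. Skinning red deer leaves *O. flexuosa* nodules on the body and takes *O. jakutensis* nodules off with the skin, so his result would be expected even with both present. The support is observational, without tallies for each surface, but it is reason enough to reject a negative from the hide store. He should move collection to the skinning room, search every deer's inner hide and its back and thigh fascia, and choose the fly assays after identifying worms from both.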